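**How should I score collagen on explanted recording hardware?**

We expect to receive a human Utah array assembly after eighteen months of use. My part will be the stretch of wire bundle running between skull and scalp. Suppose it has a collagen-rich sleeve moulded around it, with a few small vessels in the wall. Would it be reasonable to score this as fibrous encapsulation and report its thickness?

**Best answer**

Yes, that is the right reading. The place to hesitate is at the electrode tips, which pass through the brain's surface. Collagen on tips removed from human cortex can include native pia, so there you would trace vessels and compare them with the pre-implant cortical photograph before calling anything scar.

Your segment lies between skull and scalp, where it never touches pia. A collagen sleeve shaped around the wire at that location is an ordinary foreign-body capsule. Small vessels don't change this, because capsules can develop their own blood supply. A picture of the cortex would have nothing to contribute.

Photograph the sleeve in place and record how much of the wire's length it covers. Fix it, take transverse sections at regular intervals, and use your routine collagen stain. Measure the wall perpendicular to the wire-facing surface at several points around each section, avoiding oblique cuts that exaggerate thickness. Give the average and spread, identify the sampling location, and score the sleeve as fibrosis.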